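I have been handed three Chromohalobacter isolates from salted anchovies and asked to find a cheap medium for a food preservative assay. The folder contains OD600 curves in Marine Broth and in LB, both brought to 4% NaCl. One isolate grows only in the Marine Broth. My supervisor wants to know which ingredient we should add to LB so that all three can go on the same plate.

What stands out is that LB was tried at just one NaCl level, borrowed from another medium. In the related genus Halomonas, salt needs often rise in LB, and extra NaCl alone fixes most such failures. I can't infer a missing ingredient yet. I'll make 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with a 20 g version as backup. This is unproven for my genus, so I'll run both beside the original broth and confirm growth by subculture. Supplements can wait until then.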